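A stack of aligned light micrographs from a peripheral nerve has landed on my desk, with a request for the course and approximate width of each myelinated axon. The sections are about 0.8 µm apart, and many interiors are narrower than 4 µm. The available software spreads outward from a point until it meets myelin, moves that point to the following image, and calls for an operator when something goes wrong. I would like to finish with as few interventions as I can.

Most people would begin by discarding alternate images, since neighboring sections look so alike. But that likeness is what keeps the transferred point inside a thin axon. Widen the gap, and ordinary wobble, distortion and misalignment make it miss disproportionately often. I would have half the steps and perhaps a third more rescues. Keeping one image in three would probably be slightly worse again.

So I will use the whole stack, however approximate the requested widths. I will leave it in grayscale to limit leaks and expect to draw more circles by hand where axons span fewer than ten pixels.

I cannot be sure how closely this holds for every program, particularly one that predicts motion. To check mine, I can follow one representative set of axons over a short distance using every image, every second and every third, then compare summed interventions. Axons × images × the corresponding stop rate gives my workload.

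Once finished, I will look for unflagged jumps, abrupt area changes and paths running through spaces between sheaths.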